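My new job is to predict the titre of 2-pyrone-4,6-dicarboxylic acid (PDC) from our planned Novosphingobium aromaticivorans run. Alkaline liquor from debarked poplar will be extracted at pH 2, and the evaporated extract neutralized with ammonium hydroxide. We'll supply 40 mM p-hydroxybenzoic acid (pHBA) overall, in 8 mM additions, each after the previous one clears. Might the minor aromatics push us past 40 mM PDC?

People will ask about substrate toxicity, but 8 mM at a time is comfortably under the 20 mM working ceiling.

I'm less easy about counting the passengers in an extract only as assets. Anything acidic has to be paid for in base, and the cations stay after the substrate has gone. For this oil the bill can be four ammonium per pHBA, presumably from unidentified acids. With pH control, we'd pass 100 mM, where conversion starts to falter, around the third addition. The acids might be harmful themselves, too. I expect well under 40 mM PDC, with pHBA or protocatechuate left over, so promising a bonus would be a mistake.

I'll propose two equal-volume ethyl acetate extractions at pH 5.5 instead, with a recovery check, followed by repeated back-extraction into plain water. We'll evaporate that to about 75 mM pHBA and then add the ammonium hydroxide. If ammonium per pHBA measures about 1.1, I'll tentatively forecast close to 40 mM PDC. If it's much higher, the feed goes back for purification.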